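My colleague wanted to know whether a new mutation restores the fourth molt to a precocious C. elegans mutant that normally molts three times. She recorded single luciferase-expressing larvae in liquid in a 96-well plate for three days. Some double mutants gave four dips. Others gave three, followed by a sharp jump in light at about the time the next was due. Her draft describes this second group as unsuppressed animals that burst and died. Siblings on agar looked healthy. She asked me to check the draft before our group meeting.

I would hold back both "unsuppressed" and "burst and died." Bursting does raise the signal, but a jump where a dip belongs can mean that the animal entered a molt and could not shed its pharyngeal cuticle. Counting dips would miss that molt. The healthy siblings cannot settle this, because the defect can be confined to liquid culture.

I recommend repeating the run as follows.

1. Separate the traces into normal dips, clean cessation of molting, jumps replacing a dip, jumps after a completed dip, and incomplete dips. Bursting is plausible after a finished final molt. Incomplete dips may be aberrant molts.

2. Number each animal's molts in sequence. A slow mutant's third can fall near the wild-type fourth.

3. Stop the reader after the jumps appear and recover the worms from their wells, keeping each matched to its trace. Include double mutants with normal traces. This is the essential addition.

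4. Inspect head and vulva by differential interference contrast microscopy. Old cuticle attached through the mouth plug, sometimes with the pharynx partly torn out, shows failed shedding. Tissue extruded through the vulva shows bursting. Retained late-stage embryos argue against immediate death, but do not prove a vulval defect, since starvation can cause retention.

5. Tabulate attempted and completed molts separately, and specify the culture conditions. Three dips plus confirmed shedding failure means four attempted and three completed. That is partial suppression, which would change the draft's conclusion.

6. Treat the count as a minimum for any worm that truly burst. Blocking vulva formation with cdk-1 RNAi, with an empty-vector control, can uncover later molts.

The connection between this trace shape and failed shedding rests on endpoint microscopy of lin-28; lin-46 mutants, and the extra light is unexplained. She needs to see the anatomy in her own strain before relabeling the group.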